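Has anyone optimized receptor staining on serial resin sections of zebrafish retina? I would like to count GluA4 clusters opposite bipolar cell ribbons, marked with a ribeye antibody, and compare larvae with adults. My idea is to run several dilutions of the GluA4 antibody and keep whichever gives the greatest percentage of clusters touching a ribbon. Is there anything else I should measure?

Also measure ribbon-associated clusters per volume, and give that number the deciding vote. A stain can label only a few synapses and still place nearly all its signal correctly.

This happens in mouse cortex array tomography, where certain validated glutamate receptor antibodies show a fairly level synaptic percentage over a hundredfold dilution, while the best-scoring dilution can miss over half the detections. Fish retina may or may not follow suit, but you can find out in one staining run.

Take adjacent sections through the inner plexiform layer at each age. Use your normal dilution, two successive fivefold dilutions and a no-primary control, leaving ribeye staining and image settings alone. Rescore after sliding the ribeye image a few micrometres along the layer, which estimates accidental contacts.

If the percentage stays within roughly 15 points and comfortably above chance, and the blank yields few clusters, ignore its small ups and downs. Otherwise, extend the titration and consider only conditions that clearly beat both controls. For your comparison, pick the most dilute passing stain that keeps the count at both ages.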